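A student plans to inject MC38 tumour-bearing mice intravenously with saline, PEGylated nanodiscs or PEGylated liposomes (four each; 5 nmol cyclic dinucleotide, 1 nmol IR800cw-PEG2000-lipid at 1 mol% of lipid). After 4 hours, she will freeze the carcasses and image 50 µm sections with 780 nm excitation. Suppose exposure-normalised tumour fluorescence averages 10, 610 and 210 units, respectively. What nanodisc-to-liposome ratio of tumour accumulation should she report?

The comparison depends on a unit of fluorescence meaning the same amount of carrier in both groups, so I would first ask whether the dye is equally bright in discs and liposomes. Self-quenching depends mainly on local dye density, which is 1 mol% in both. That gives a rough spacing of 7 to 8 nm, where some quenching is possible but should be modest and similar. The dye is also hydrophilic and sits on a PEG2000 tether, so it sees mostly water and PEG on either carrier. Disc rims and liposome interiors could shift brightness somewhat, but erasing your difference would require the disc-bound dye to be three times brighter. A difference of a few tens of percent is a more plausible upper estimate. Comparing each stock before and after adding detergent would check this easily.

Blood is another thing that might not cancel, since the carcasses are unperfused and the carriers may circulate at different levels at 4 hours. However, blood occupies only a few percent of tumour volume. It could contribute noticeably to the weaker liposome signal, but explaining the gap would take much higher blood levels of discs, which is unlikely when both carriers are PEGylated and sampled this early. The heart chambers in the same sections will show whether that is happening.

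The tissue and instrument background is additive, so it does not cancel in a ratio and should be subtracted using the saline group. Dye dose, section thickness and exposure are otherwise matched.

She should report a nanodisc-to-liposome ratio of (610 − 10)/(210 − 10) = 3.0, described as about threefold greater tumour accumulation at 4 hours, measured by the fluorescent lipid label.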